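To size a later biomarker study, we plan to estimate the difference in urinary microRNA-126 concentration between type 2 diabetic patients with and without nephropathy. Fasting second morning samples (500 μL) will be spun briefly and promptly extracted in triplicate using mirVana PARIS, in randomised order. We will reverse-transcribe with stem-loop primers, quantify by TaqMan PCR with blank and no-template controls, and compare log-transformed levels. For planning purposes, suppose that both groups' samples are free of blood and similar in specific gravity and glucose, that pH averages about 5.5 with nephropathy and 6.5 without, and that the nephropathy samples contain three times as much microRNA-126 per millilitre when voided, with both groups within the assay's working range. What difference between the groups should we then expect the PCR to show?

TaqMan threshold cycles respond to the number of amplifiable microRNA-126 copies reaching the reaction. A threefold difference at voiding will therefore carry through unless recovery or amplification differs between groups. Proportional losses shared by both cancel in the ratio.

The obvious candidate is pH, since it affects phenol partitioning and enzyme activity. However, the urine is mixed with concentrated denaturant and acid phenol-chloroform, and small RNA stays in the aqueous phase whether the sample began at 5.5 or 6.5. Binding to the glass filter is driven by salt and ethanol, and washing removes the original urine buffer before reverse transcription. The extra albumin in nephropathy is also minor for a kit that handles protein-rich lysates.

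Loss before extraction also deserves thought. Acidity favours uromodulin aggregation and urate precipitation, which could carry vesicles into the pellet. Erasing the difference would require an extra two-thirds of the target to be lost from nephropathy samples. Substantial trapping is mainly a concern after chilling, storage or harder centrifugation, and is unlikely with fresh urine spun briefly. Prompt denaturation likewise leaves little time for unequal degradation. If the groups truly had equal concentrations, they should therefore give about equal threshold cycles, with negative blanks.

The PCR should show about threefold more microRNA-126 with nephropathy, meaning a threshold about 1.6 cycles earlier at full efficiency, or 1.7 at 90% efficiency. That is a difference of 0.48 on the log10 scale, to be combined with the observed between-patient standard deviation when sizing the later study.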